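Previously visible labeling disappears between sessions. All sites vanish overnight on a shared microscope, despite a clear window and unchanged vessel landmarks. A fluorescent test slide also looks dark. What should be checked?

Check the microscope's light path first. A dark test slide points to the instrument, and on a shared system the likeliest cause is a setting left by the last user. Your labeling is probably fine.

Leave the slide in place and see whether excitation light reaches it, using a card for widefield or a power meter for a laser. If nothing arrives, check that the source is on, the shutter and interlock are open, and the attenuator, wavelength and filter cube are correct. For two-photon, also confirm that the laser is mode-locked, since normal average power can produce no fluorescence without pulses.

If excitation is present, work along the detection side. Check the eyepiece/camera port selector, dichroic and emission filter, then the channel, exposure and gain. Photomultipliers may be switched off or tripped by room light, so darken the room before resetting them. A slide that glows through the widefield eyepieces but looks black on screen narrows the fault to the port, detector or software, including the display range.

Reload your last working configuration and ask the previous user what they changed. If that fails, restart the system and call the facility manager before touching alignment. Get the slide looking normal at your usual settings before returning to the animal, and save that image as a reference for future sessions.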